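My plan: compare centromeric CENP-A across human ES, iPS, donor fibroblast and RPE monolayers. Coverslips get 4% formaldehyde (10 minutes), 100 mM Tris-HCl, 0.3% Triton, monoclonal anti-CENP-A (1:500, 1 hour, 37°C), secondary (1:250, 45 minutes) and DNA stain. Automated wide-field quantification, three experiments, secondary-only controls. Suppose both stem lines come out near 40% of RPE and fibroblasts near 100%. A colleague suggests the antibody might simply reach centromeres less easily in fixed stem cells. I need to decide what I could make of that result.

Ten minutes in formaldehyde fixes chromatin moderately, Tris quenches the remaining fixative, and 0.3% Triton opens the membranes. In a monolayer, antibody then has only micrometres to travel during an hour at 37°C. With identical staining and imaging, background-subtracted spot intensity is a reasonable relative measure of centromeric CENP-A.

For access to explain the result, both stem lines would have to hide about 60% of the epitope available in two unrelated differentiated cell types. There is little reason to expect that. CENP-A sits within the same core centromere machinery in all four, so masking there should be largely shared. Pluripotent chromatin is also generally less compact, which would favour access if anything.

I would therefore read the result as pluripotent cells carrying substantially less CENP-A per centromere, roughly 40% of the RPE level, provided the three experiments agree. The iPS and donor fibroblast comparison is especially informative, because their shared genetic background indicates that the reduction accompanies reprogramming.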